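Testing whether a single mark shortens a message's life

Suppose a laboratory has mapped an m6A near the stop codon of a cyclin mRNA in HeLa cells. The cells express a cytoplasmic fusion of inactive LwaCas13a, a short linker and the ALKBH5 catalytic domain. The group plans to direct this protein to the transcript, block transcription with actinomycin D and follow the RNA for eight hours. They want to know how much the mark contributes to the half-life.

The decay curves can answer this only if the mark comes off, which depends on the guide covering it. Choose a unique 28-nt window containing the adenosine, by default 14 bases upstream through 13 downstream, and use its reverse complement. Binding alongside seems sensible for an enzyme that favours unpaired RNA, and it suits some other Cas13 editors. This construct, however, can fail from just 3 nt away, making a functional mark look irrelevant. Its reach has been only sparsely mapped, so confirm demethylation at the site before starting the chase.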